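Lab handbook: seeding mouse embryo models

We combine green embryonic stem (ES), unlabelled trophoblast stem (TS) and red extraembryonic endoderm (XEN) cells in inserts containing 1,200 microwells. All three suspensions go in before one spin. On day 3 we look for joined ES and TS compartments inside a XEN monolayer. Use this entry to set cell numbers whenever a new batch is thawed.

1. Compare one-hour doublet contact angles. A larger angle for XEN–ES than for ES–TS suggests that XEN will win the ES surface and must be rationed.
2. Load 7,200 ES, 18,000 TS and 6,000 XEN cells, giving six, fifteen and five per microwell. **Do not add spare XEN to improve the coat.** Five leave room for TS to attach, whereas ten can surround ES and lock TS out.
3. Run parallel inserts with 3,600, 8,400 and 12,000 XEN cells. The cutoff is poorly defined and not all labs see the same effect, so check your batch.
4. Stain all lineages on day 1. A partial red cap on ES is normal. A closed shell warns of excess, and waiting rarely helps because sorting is nearly over.
5. On day 3, keep the dose that best gives ES–TS contact with XEN around both. An unbroken shell can also surround ES alone. Expect only about 15% correct structures from wild-type cells.
6. Repeat if ES number or cell size changes, since the available surface changes too.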